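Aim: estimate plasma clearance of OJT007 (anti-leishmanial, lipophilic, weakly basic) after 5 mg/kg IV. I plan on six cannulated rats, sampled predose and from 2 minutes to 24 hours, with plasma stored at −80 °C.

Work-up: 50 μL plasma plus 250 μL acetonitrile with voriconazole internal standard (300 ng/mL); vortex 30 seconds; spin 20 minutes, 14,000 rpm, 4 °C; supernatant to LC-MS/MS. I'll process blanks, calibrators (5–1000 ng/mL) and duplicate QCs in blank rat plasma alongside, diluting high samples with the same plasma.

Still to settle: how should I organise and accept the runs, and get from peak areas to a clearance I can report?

The detector responds to ions with the chosen transition and retention time, so I first wonder what could keep OJT007 from producing them. A lipophilic base may be heavily protein bound and could go down with the pellet. However, five volumes of acetonitrile unfold the proteins and dissolve such compounds well, and the plasma calibrators undergo the same loss. Even 60% recovery would give correct concentrations if consistent. Reversible binding should behave alike in spiked and dosed plasma, so I don't expect a bias.

Could something else supply or hide the signal? Without drug, I should see only voriconazole, which the predose samples will confirm. They won't show suppression by dosing vehicle or a conjugate fragmenting back to parent, but either requires coelution and would have to affect a substantial part of the area to move clearance. With reasonable retention, steady internal standard areas and clean peaks, that seems unlikely.

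I would therefore proceed, keeping each rat's profile in one run with a double blank, a zero, at least six calibrator levels, interspersed duplicate low, middle and high QCs, a dilution QC and a carryover blank. I'd fit area ratio against concentration, usually with 1/x² weighting. I'd accept runs with at least 75% of calibrators within 15% of nominal (20% at 5 ng/mL), and two-thirds of QCs, including half at each level, within 15%. Blanks should stay below 20% of the lowest calibrator's response. After applying dilution factors, I'd calculate each rat's AUC from actual times using linear-up, log-down trapezoids, back-extrapolating to zero and adding the last quantifiable concentration divided by the terminal rate constant. That tail should ideally be under 20% of the total. Clearance is dose divided by AUC, so 5,000,000 ng/kg over ng·h/mL gives mL/h/kg. I'd report total plasma clearance as the mean and standard deviation of the six values.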